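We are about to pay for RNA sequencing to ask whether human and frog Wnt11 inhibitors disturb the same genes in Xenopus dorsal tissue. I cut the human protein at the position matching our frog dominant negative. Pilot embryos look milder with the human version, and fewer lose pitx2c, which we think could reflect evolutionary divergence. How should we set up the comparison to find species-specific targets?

Settle the human endpoint before sequencing, or weak inhibition could masquerade as divergence. The aligned 283-residue protein accumulates poorly. Cutting 12 residues earlier strengthens it, although that change weakens frog Wnt11b, so matched positions do not ensure matched potency.

Inject equal mRNA doses of 283, 271 and affordable neighbors, without added tails, beside full-length and frog controls. Choose by loading-normalized protein abundance and increased absent pitx2c, since bilateral expression suggests overactivation. Residue 271 is promising but not a proven optimum. Then sequence at doses giving comparable inhibition.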